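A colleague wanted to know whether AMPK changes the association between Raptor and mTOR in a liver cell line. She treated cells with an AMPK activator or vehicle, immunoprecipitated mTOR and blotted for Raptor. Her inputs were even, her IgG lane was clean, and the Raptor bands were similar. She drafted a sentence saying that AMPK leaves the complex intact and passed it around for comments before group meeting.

Each of those bands is the sum of Raptor from all the captured mTOR complexes, whether or not AMPK was touching them. The expected decrease is roughly the fraction bound to AMPK multiplied by the proportion of those that come apart. With only a few percent bound, even complete separation would disappear into ordinary blot variation. Her work therefore supports only the statement that the bulk complex looks unchanged.

The revision that matters is to put an antibody against total AMPK on the beads. She should confirm that Raptor is recoverable in her buffer, scale up to milligrams of lysate, retain her controls, and probe each eluate for AMPK, its substrate Raptor, and mTOR. Lower mTOR/Raptor at constant Raptor/AMPK would indicate altered composition, whereas parallel losses would mean less binding. Inhibiting the kinase would test whether its activity is responsible.

This design is borrowed from Akt, and AMPK may let go too quickly for it to work. Her revised text should also allow that a lower ratio can reflect preferential capture of free Raptor.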